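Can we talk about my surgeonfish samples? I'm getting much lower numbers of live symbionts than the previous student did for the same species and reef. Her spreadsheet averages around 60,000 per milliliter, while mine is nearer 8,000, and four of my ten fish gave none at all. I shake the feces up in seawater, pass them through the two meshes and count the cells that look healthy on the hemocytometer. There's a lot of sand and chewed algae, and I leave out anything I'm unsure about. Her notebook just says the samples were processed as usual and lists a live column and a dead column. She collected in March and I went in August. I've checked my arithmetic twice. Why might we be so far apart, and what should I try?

My best bet is that you and she are counting different things. Her live and dead columns suggest a viability stain, probably trypan blue, with every unstained symbiont scored as live. You count only convincingly healthy cells in a messy sample, which could give a much lower number. Ask her or your supervisor for the protocol, and look for old photographs or leftover samples. Even tubes in 10% formalin are worth staining, since symbionts fixed alive can still exclude trypan blue while those already dead take it up. Check this with fixed healthy and heat-killed cells, and treat old tubes as a rough guide, because the difference may not survive long storage.

Next, check what "per milliliter" means. Her spreadsheet formulas may show whether it is feces or slurry, and what dilution she used, including any fixative. Your counts are also near the detection limit: without dilution, 8,000 per milliliter is less than one cell per large hemocytometer square, so your zeros may just mean too little volume was examined. You could also be losing cells in clumps or on clogged meshes. Symbionts are roughly 10 micrometers across, so check that the finer mesh is at least 20.

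To separate these, take three or four fresh samples, weigh them, and break them up thoroughly in a known volume of filtered seawater. Rinse the meshes through and inspect what they retain. Spin the filtrate at about 1,000 g for five minutes and resuspend in a tenth of the volume. Count one portion your usual way, then mix another 1:1 with 0.4% trypan blue, filtering the dye first, and read it after about five minutes. Record unstained, blue and uncertain cells separately, aiming for 100 in total, and correct for both concentration and dilution. Keep some fresh coral or anemone symbionts alongside as a visual reference, and mix just before loading because they settle quickly.

If the stained count approaches hers, scoring explains the gap. If many cells remain on the meshes, extraction does. If your total is still far below her live plus dead total in matching units, a seasonal change in diet becomes plausible, and you would need to sample in March with your own method to show it.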